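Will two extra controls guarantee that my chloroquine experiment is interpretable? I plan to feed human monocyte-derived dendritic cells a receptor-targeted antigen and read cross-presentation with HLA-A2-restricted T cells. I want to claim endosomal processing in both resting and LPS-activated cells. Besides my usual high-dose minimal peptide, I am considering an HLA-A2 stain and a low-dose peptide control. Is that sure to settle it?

No, but it is worth doing. Chloroquine can lower surface MHC-I on these cells while the usual peptide response stays normal, so without staining you could miss the loss and credit everything to processing. The evidence is thin, covering HLA-A2 after three hours at 25 µM, and whether the loss weakens presentation is unsettled.

Compare HLA-A2 and viability between drug and vehicle at your assay's dose and duration. Do this, and the antigen assay, with and without 100 ng/ml LPS given with the antigen. LPS can make presentation of a DC-SIGN-targeted antigen proteasome-dependent, and you need to test whether yours also changes.

If HLA-A2, viability and peptide responses all hold, read inhibition as an effect on processing. If HLA-A2 falls, dilute the peptide to a subsaturating dose that matches the untreated antigen response. That is a first thing to try, with no guarantee. If this response survives chloroquine, favor processing and confirm it independently. If it falls too, report chloroquine sensitivity and leave the route unassigned.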